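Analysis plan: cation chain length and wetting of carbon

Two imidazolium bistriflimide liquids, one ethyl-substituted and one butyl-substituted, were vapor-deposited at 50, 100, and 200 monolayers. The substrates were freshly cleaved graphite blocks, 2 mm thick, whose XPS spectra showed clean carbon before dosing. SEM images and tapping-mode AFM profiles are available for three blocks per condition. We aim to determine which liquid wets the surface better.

Droplet shapes will be attributed directly to wetting of graphite. That attribution needs a separate check when carbon is a thin evaporated coating on a support such as indium tin oxide, since an ionic liquid can move the coating and end up touching the oxide. These blocks are graphite throughout, with no second material to uncover. All three doses will therefore enter the analysis without a test of coating survival.

We will select isolated droplets on flat terraces, avoiding cleavage steps that pin their edges. For each profile that fits a spherical cap, we will measure the height H and base radius a and calculate the contact angle as θ = 2 arctan(H/a). SEM will supply the number of droplets per unit area and the fraction of the surface they cover.

Measurements will be averaged within each block, with blocks serving as independent replicates. The liquids will be compared at matching doses, and differences will be reported with confidence intervals. A consistently lower angle will be read as better wetting of graphite.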